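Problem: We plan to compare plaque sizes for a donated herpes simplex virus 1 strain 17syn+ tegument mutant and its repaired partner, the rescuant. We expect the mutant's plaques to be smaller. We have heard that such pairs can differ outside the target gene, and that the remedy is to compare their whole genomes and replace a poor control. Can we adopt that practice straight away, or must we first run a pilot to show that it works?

Solution: Adopt it without a pilot, because sequencing exposes the differences directly. Among 17syn+ derivatives from one source, pairs with correct target alleles are known to differ by about a dozen protein-altering mutations elsewhere, although that does not tell you how common the problem is. A target PCR misses those mutations, and extra plaque assays repeat any effects they have.

1. Sequence the whole genomes of the two stocks you will plate, and keep further passage to a minimum, since it adds mutations.
2. Align both sets of reads to one reference and confirm the edit's boundaries. A donated deletion can be many times its stated size.
3. List unshared substitutions, indels, large deletions and foreign sequence. Note anything you cannot resolve, such as tandem repeats.
4. Record each variant's coding effect and its frequency, which is supporting reads divided by total reads at that site. Intermediate values suggest a mixed stock.
5. Accept the pair if it shares essentially all near-fixed variants outside the edit. Shared variants cannot alone explain a difference in plaque size, whereas unshared ones might.

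A rescuant that passes is a sound control. A failure weakens the case for the tegument gene without refuting it, and leaves two workable routes. You can test whether independent, sequenced mutants make small plaques while several viruses with the locus intact do not. Alternatively, you can obtain a fresh pair from one cloned genome, where a sequenced, matching parent may replace the rescuant. Neither route is established as better, so take the more practical one. Fresh pairs need sequencing too, since you should expect a couple of unintended protein-altering differences even there.

Send both stocks for sequencing now. Report plaque sizes with a statement that background mutations have not been excluded, and credit the edit once the genomes otherwise match or independent mutants confirm it.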